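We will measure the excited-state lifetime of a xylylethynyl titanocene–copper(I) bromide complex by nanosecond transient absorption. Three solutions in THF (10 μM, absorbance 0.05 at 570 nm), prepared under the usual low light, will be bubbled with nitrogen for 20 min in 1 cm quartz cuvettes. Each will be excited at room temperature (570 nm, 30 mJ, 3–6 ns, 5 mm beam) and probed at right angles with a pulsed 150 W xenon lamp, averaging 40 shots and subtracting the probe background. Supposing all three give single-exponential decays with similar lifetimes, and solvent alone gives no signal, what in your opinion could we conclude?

My first concern is whether the complex survives the measurement, since alkynyl titanocenes can photodecompose. A 30 mJ pulse at 570 nm contains roughly 9 × 10^16 photons. Over a 5 mm beam, with an absorption coefficient of 5,000 per molar per centimetre, that is enough to excite most molecules in its path. Could I be watching photoproducts?

The beam covers about 0.2 mL of perhaps 3 mL, so 40 shots amount to only a few excitations per molecule across the cuvette. With an illustrative decomposition yield of 1%, I would lose a few percent overall, or roughly a third locally if nothing mixed. Copper bound between the alkynes should also restrain their coupling, the usual decomposition route. More importantly, losing starting material reduces the amplitude of a first-order decay without changing its rate. Stable products or permanent bleaching would give an offset. To supply a false lifetime, a product would have to accumulate, absorb at 570 nm and dominate the transient, whereas a substantial mixture would generally spoil the single exponential. I think that is unlikely, and comparing absorption spectra before and after would check it easily.

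I also wonder about quenching. At 10 μM, even diffusion-controlled encounters between complexes occur at only about 10^5 per second, which matters mainly for lifetimes of several microseconds or longer. Appreciable annihilation between excited molecules would also make the decay nonexponential. Twenty minutes of nitrogen should make oxygen quenching similarly minor, provided the cuvettes stay sealed.

I would conclude that you have measured a reproducible excited-state lifetime for the complex in deoxygenated THF at room temperature, with one kinetically dominant state and no contribution from the solvent or cuvette. Provided the decay is well beyond the instrument response, its likeliest origin is the lowest triplet charge-transfer state, although the kinetics alone do not establish that assignment.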